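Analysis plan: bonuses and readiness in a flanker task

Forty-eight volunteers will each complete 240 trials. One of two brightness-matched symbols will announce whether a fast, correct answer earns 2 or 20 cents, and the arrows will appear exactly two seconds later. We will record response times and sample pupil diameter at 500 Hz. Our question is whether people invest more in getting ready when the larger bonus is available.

The primary outcome will be the rate of dilation around arrow onset. People seem to mobilise effort at the last moment, and the pupil responds slowly. Mean diameter against a pre-cue baseline could therefore miss a real bonus effect.

After removing blinks, we will average each participant's traces by bonus and regress diameter p on time t in seconds:

slope = Σ(t − mean t)(p − mean p) / Σ(t − mean t)².

The provisional window is −700 to +300 ms from arrow onset, ending before cognitive responses to the arrows emerge. It will end at +200 ms if they could trigger a light reflex. Before comparing bonuses, we will fix the start where the trace pooled over conditions begins its final rise. A paired test will then compare slopes.

Because this window has limited validation, we will check that the rise is roughly linear and that shifting the boundaries by 100 ms preserves the effect's direction. Steeper slopes accompanying faster answers would support an effort interpretation, without excluding arousal. Mean diameter will be a secondary outcome.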